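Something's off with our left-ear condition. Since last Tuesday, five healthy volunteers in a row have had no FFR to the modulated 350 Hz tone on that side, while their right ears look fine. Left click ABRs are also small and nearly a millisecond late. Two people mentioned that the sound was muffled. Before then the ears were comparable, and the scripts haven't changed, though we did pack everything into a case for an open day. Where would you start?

I'd start with the left earphone's sound tube, assuming you use inserts. Muffled sound and a small, late ABR suggest that much less sound is reaching the ear, perhaps 20 to 30 dB less, which could easily lose the FFR. Packing probably pinched or loosened something.

Listen to both sides yourself at the same moderate setting with fresh tips, then swap one part at a time, in order of likelihood:

- The tube or tip adapter may be kinked, blocked, split or loose. Swap these between sides, and if the muffling moves, replace them. Use the manufacturer's tubing at its original length, since trimming changes the delay and calibration.
- The transducer or its lead may be damaged. Swap the earphones at the output sockets. If the same earphone stays muffled, exchange the leads to see which part needs replacing. Crackling when you gently flex a lead also gives it away.
- The left output may have been disturbed. If the fault stays with that socket, look for a partly inserted plug, a wrong connection or a knocked attenuator upstream.

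Once it sounds right, measure both sides in a 2 cc coupler or ear simulator, using your tone and clicks. They should agree within about 2 to 3 dB and match your last calibration. A replacement transducer needs calibrating in its own right. Then record one previously good volunteer, expecting the left FFR to return and wave V latencies to agree within about 0.2 to 0.3 ms. If the levels match but the delay remains, measure the time from trigger to sound on each channel.

While waiting for parts, you can test each ear in turn with the good right earphone and channel, logging which ear was stimulated. Exclude the left-ear data collected since the open day and invite those five back, as rescaling cannot correct for a different stimulus. Their right-ear data should be usable if that side passes calibration.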